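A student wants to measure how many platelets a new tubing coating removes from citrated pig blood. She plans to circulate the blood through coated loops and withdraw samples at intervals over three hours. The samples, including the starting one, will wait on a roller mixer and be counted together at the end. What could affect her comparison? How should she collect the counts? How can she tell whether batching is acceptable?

**What besides the coating could lower a count?**

Moving citrated blood can lose countable platelets through clumping. Human blood loses about 30% in three hours of gentle rotation, though the figure for pigs could be quite different. Her starting sample rolls longest, so it may fall enough to hide real loss in the loop. Circulation itself may also cause loss unrelated to the coating.

**How should she sample?**

She should count each sample immediately, with no time on the roller, and multiply by 1.1 for citrate dilution. That factor does not replace clumped platelets. She should also run the same blood through an uncoated loop with matching flow and timing, and compare the two losses.

**What would justify a batch?**

She needs paired tubes from about ten pigs, counted fresh and again after three hours, with one rolled and one upright and still. Handling passes if it averages within about 4.5% of fresh. If rolling fails she stops it, and if standing fails she counts sooner. For now, she should count at withdrawal and repeat with fresh blood any run whose low counts came from rolled tubes.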